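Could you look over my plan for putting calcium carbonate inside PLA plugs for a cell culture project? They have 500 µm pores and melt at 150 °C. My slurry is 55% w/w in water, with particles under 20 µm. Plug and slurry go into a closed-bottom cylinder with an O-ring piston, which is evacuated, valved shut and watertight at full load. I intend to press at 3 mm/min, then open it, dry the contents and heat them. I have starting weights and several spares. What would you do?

Compress a spare first and set your peak force below its yield load, so that you preserve the pores. Then go ahead at 3 mm/min.

Slow pressing is a concern when concentrated slurry sits in a mould that drains. There, water probably escapes before the pores fill and leaves an immobile paste, which is why about 100–200 mm/min is advised, on limited evidence. Your cylinder is watertight under load. The slurry keeps its water however long the stroke lasts, so that reason for hurrying is absent, and your usual speed makes it easy to stop accurately.

After opening, dry each plug with the surrounding solids undisturbed, and make sure powder is packed around it to hold up the struts. Try 155 °C for 45 minutes on the first one. Let it cool, give it 30 minutes of sonication in water, and dry it to constant weight.

Report the added mass as a fraction of the finished mass. As a routine check, section that first plug and look for mineral at its centre.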